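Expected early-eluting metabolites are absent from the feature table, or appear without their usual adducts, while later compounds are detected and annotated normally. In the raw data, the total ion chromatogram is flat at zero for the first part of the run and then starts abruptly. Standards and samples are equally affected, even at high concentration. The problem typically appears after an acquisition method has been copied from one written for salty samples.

The copied method is most likely still diverting the start of the run to waste. That keeps salt out of the source, but also discards early metabolites. Peaks straddling the switch get clipped, so their weaker adducts may be missed or fail to group.

Compare the time the signal starts with the method's timed events:

- If it matches a divert valve switch, move that switch ahead of the first analyte, or remove it for clean samples. Check both the LC and MS methods.
- If it matches an acquisition delay or the first scan segment, start acquisition at zero.
- If it matches a source event, restore the spray voltage for that segment.

Scans that are present but empty suggest diversion or no spray, while no scans at all indicate a delay. Ion suppression is unlikely to give a true zero in clean standards.

Confirm the fix by injecting an early standard and checking for baseline before a complete peak. For a 2.1 × 100 mm column at 0.3 mL/min, the void is around 0.7 to 0.8 minutes. If your samples are salty, keep a short diversion and improve retention, with HILIC for example, or desalt them.

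Reprocessing cannot recover the missing signal, so reinject affected samples and don't quantify clipped peaks. Save the corrected method under a new name.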